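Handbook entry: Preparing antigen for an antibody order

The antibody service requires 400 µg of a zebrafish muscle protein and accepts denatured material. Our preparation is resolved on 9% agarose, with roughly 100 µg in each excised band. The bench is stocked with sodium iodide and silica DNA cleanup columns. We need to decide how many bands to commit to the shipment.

1. Measure recovery from one band first, since DNA-style extraction leaves much protein stuck on silica.
2. Add 10 gel volumes of 7.5 M NaI and 4 of 3.75 M NaCl to promote binding.
3. **Add fresh DTT to 1% before melting.** This greatly improves release, possibly by preventing crosslinking. Adding it only at elution is insufficient.
4. Melt, load, and rinse with absolute ethanol, because aqueous rinses strip protein.
5. Elute with 0.1% SDS in 20 mM Tris, pH 8, since water fails.
6. Divide 400 µg by the measured yield per band and round up.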